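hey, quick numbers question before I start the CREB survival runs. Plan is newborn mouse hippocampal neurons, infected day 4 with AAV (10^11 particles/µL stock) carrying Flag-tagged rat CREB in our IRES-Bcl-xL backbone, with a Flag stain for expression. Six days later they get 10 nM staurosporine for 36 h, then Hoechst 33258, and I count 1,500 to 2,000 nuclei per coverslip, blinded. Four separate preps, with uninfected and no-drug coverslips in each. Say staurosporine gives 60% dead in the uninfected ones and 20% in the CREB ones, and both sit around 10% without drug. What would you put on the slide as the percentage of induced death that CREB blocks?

Induced death drops from 50 points to 10, so the arithmetic gives 80%. The trouble is who gets the credit. With uninfected cells as the comparison, infection itself could contribute, though AAV alone is unlikely to protect that strongly. Your backbone easily could. The IRES means every neuron expressing CREB also makes Bcl-xL, which directly blocks the mitochondrial apoptosis that staurosporine triggers. Even at the lower expression typical after an IRES, six days of it could explain the entire rescue, and the Flag stain can't separate the two.

I'd move CREB into a backbone without Bcl-xL, such as IRES-GFP, and compare it with the matching empty virus at the same dose. An IRES-Bcl-xL-only control would test whether CREB adds anything, but it may leave too little death to measure a difference.

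So I wouldn't put any percentage on the slide for CREB. These numbers would only support "the CREB plus Bcl-xL virus blocked 80% of induced death," and I'd swap the backbone before starting.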